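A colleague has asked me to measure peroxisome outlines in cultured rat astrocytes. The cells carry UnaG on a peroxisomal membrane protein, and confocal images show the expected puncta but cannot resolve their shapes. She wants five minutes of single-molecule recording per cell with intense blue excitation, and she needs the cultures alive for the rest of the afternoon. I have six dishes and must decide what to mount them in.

Wanting healthy astrocytes tempts me toward aerated medium, but prolonged intense light can immobilize unprotected cells. Oxygen also shortens UnaG's flashes about fivefold. With a scavenger and bilirubin together, photo-oxidation still drives blinking, each flash delivers more photons, and cells gain protection.

My base will be phenol-red-free, high-glucose DMEM with 2% w/v glucose, buffered against enzyme-generated acid with 75 mM HEPES at pH 8. Right before mounting, I will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin, going up to 1 µM if events are sparse. I will use ample liquid, illuminate at 488 nm and about 300 W/cm², and replace the buffer with growth medium afterwards.

Five minutes is within the roughly 15-minute exposure that should permit hours of survival, but that guidance rests on one other cell line. I will use pilot dishes to compare photons with and without scavenger and to watch motion, shape and viability staining in illuminated and unilluminated astrocytes all afternoon. Peroxisomes use oxygen, so I will warn her that this buffer may be unsuitable for conclusions about their metabolism.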